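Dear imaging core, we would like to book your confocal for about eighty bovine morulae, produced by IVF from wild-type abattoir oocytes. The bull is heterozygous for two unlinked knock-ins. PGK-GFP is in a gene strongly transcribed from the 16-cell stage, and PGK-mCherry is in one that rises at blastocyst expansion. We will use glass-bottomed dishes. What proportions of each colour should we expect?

Thank you for including the insertion sites, because your identical promoters have hosts that start at different times. An inserted promoter can wait for the gene around it, probably under the influence of local regulatory DNA or chromatin.

Inheritance gives four equal genotypes, but if mCherry waits, you will see up to half green, the rest dark, and no red. Double carriers would pass for GFP-only embryos, and half the dark group would carry mCherry.

We can't promise this in cattle. In mouse embryos, though, PGK reporters appear with strong zygotic expression of the host, at about eight cells for Pou5f1 and not until the blastocyst for Sox2. Make a separate forecast for each colour by multiplying its transmission probability, one half, by the fraction of carriers detectable at that stage. Start that fraction near zero before host onset and near one afterwards.

Please book a second session after expansion, keep the embryos individually identified, include noncarriers, and genotype afterwards. Four equal colour classes should emerge only once both reporters are on.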